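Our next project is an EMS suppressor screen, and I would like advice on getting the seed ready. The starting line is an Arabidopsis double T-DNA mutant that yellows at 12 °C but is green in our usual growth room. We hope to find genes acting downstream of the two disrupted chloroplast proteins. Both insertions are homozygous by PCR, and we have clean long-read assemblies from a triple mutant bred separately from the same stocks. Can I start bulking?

First establish that the yellowing belongs to the two knockouts, since the screen will recover suppressors of whatever causes it. A PCR-homozygous stock can contain chromosomes with and without a large rearrangement beside the insertion. Your double and triple could have inherited different ones, and neither the bands nor the warm growth room need reveal that.

Sequence the double itself with long reads, using the seed generation that yellowed, and assemble both loci. Plot windowed depth over the genome-wide median for several hundred kilobases in each direction. A plateau near 1.5 or 2 indicates a heterozygous or homozygous duplication, even if the flanks assemble normally. Define any breakpoints with split reads, then test whether the variant cosegregates with yellowing.

Meanwhile, grow the parental stocks at 12 °C and look for distinct classes of plants. Rebuild the double with independent alleles and confirm that it yellows too. Then bulk from a recorded, checked founder.

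How often relatives differ this way is unknown, but checking costs far less than mapping suppressors of an unintended duplication.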